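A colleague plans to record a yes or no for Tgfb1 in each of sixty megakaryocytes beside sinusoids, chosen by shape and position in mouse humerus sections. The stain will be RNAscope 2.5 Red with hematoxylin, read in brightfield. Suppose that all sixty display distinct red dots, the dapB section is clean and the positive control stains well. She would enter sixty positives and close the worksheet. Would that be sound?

Yes, those calls would stand. The risk with brightfield reading of this stain in marrow falls on cells that look empty. Signal can be present in them but hard to see, so an apparent negative needs to be examined through a TRITC/Cy3 filter, where the red product fluoresces, and compared with a negative-probe section.

Her worksheet would contain no such cell. Every selected megakaryocyte would have visible dots, and the clean dapB section would support reading them as expression. Fluorescence might reveal more dots per cell, but a yes would remain a yes, and she is not measuring abundance. Because the cells are chosen by shape and position, she also avoids picking only those that happen to be red.

The conclusion should stay with the sixty cells scored, since the worksheet says nothing about their paler neighbors. She should save representative photographs with the controls, enter all sixty as positive and finish without a fluorescence session.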